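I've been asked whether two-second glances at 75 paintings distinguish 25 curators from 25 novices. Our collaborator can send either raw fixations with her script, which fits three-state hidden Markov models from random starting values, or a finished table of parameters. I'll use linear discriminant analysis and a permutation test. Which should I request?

The table preserves one outcome of a calculation that could have ended elsewhere. Diagnostics run inside one calculation can't say how far another would move the answer. Chemists meet this when classifying molecular rings by computed magnetic response: a method can pass its own diagnostic yet give a different label from another method, for unsettled reasons.

My unexamined choice would be the seed. Shuffling labels leaves the table's fits intact, so I could announce an expertise effect, or miss one, because of where fitting began. Averaging over paintings doesn't remove that risk.

I'll request the fixations and script, list ten seeds in advance, and refit every model under each. Each gets its own cross-validation and about 2,000 participant-level shuffles, which should average near 50%. I'll report all ten accuracies, chance levels and p-values, calling the effect fragile if only some are significant.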